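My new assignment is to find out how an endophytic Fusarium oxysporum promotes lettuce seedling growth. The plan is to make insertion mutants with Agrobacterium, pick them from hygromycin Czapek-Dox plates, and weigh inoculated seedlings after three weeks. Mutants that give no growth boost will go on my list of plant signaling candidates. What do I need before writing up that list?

Those selection plates are minimal medium, which tempts me to assume every mutant can make its own nutrients. Yet in this species the procedure can recover mutants that barely grow on that medium alone. Such a strain might fail my seedlings simply by starving. I'll grow bacteria-free, single-spore cultures of the hits and parent on rich medium, wash their conidia, and spot equal numbers far apart on potato dextrose agar and plain, antibiotic-free Czapek-Dox. After a week at 25°C, I'll move ahead with hits that match the parent on both.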